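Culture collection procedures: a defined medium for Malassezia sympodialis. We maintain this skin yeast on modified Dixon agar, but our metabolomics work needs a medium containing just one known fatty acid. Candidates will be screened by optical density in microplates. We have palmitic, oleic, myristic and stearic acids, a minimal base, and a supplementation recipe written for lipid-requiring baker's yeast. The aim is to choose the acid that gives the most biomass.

1. Settle the detergent before ranking acids. Baker's yeast recipes commonly use Brij-58, in which starved M. furfur and M. pachydermatis fail to grow even on 1 mM palmitic or oleic acid. Reducing the Brij does not rescue them. Both acids work in 1% Tergitol NP-40, which does not itself feed the cells. This is known for just one strain of each, so step 5 checks it for M. sympodialis.
2. Collect colonies into plain water. Tween supplies mixed fatty acids, and carried-over lipid may make an unsuitable carrier appear to work weakly.
3. Shake about 5 million cells per ml for three days at 33°C in minimal base without lipid or detergent, to exhaust reserves. Return a sample to Dixon medium to confirm that this species survives.
4. Make 10 mM stocks of each acid in 10% Tergitol NP-40, plus palmitic acid in 10% Brij-58. Nonidet P-40 is a different product, so check the bottle. Warm and filter the stocks, and rewarm saturated acids before pipetting because they come out of solution.
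5. Test each carrier at 1%, with and without 1 mM palmitic acid. Accept a carrier only if growth depends on the acid. If neither works but the Dixon sample recovers, try 2 g/l ox bile with Tergitol to see whether the base supports growth with a richer lipid supply.
6. Screen all four acids in the accepted carrier, mixing 120 µl of base with 15 µl each of stock and starved cells. Shake at 33°C and log OD600 every hour for 72 hours to catch late growth.
7. Correct each curve with its own cell-free blank and confirm growth by microscopy. Saturated chains of 16 or more carbons can aggregate and mimic biomass.
8. Choose the acid with the highest reproducible yield. Record failures as applying to the free acid under these conditions, since the same chain might be usable in a phospholipid.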